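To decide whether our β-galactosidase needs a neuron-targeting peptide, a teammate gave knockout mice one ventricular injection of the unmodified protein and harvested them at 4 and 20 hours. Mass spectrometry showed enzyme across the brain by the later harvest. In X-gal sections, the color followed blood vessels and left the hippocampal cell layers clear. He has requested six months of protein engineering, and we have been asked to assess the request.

These slides cannot justify the redesign, because both harvests fall before neuronal staining is expected. Unmodified β-galactosidase can look largely perivascular for the first day and become visible in hippocampal neurons at around 48 hours. The mass spectrometry makes delivery appear complete, but it does not distinguish enzyme beside a vessel from enzyme within a neuron.

Defer the decision and dose another cohort with the same protein at the same amount. Harvest most animals after two full days and the remainder after three or four. The later group matters because the onset is not well characterized. Little activity should be lost meanwhile: if neurons retain the enzyme as fibroblasts do, about three quarters would survive four days.

Read the neuronal layers independently of the vasculature, comparing them with wild-type and untreated knockout sections. If neurons stain, the claim that the protein cannot reach them falls away. If they remain blank through the later harvests while the wild-type controls stain properly, there is reason to investigate dose and uptake, with targeting as one possible remedy.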